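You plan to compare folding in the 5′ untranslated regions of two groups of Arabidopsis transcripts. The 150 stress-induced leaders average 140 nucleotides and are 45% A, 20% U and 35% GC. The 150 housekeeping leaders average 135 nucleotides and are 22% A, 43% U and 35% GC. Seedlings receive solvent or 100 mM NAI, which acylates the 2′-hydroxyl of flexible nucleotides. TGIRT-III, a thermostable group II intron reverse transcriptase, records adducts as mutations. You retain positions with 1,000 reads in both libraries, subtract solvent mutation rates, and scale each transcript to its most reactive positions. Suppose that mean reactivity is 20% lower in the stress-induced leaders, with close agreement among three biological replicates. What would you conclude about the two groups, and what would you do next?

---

The tempting reading is that stress-induced leaders are more folded. Length and GC content match, the depth filter limits sampling noise, and solvent subtraction removes background errors. But agreement among replicates would also accompany a systematic bias, and these groups differ about twofold in both A and U.

Could base preference alone explain the result? From my knowledge of this chemistry, NAI tends to report unpaired A strongly. If A gave twice the signal of other bases, the raw means would be 1.45 and 1.22, favouring the stress group. That is the wrong direction, so I cannot simply blame preferential acylation of A.

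However, I am measuring mutations and then rescaling them. TGIRT need not convert adducts into mutations equally at every base or in every context. If it records modified U more efficiently, the housekeeping leaders gain signal without being less folded. Also, having more strongly responding As could raise each stress transcript's scaling factor and depress all its other positions. I do not know the net size or direction of these effects, and solvent libraries cannot reveal them because they contain no adducts.

Would more pairing make physical sense? With 45% A and 20% U, the potential for AU pairs is about the same as with 22% A and 43% U, while surplus U can also pair with G. Composition therefore gives me no reason to expect tighter folding in the stress group. Stacking within A runs or protection by poly(A)-binding protein could lower reactivity without pairing, although both remain possibilities only.

I am confident that the processed signal differs, but I would not yet conclude that folding does. Next I would treat extracted, denatured seedling RNA with NAI and read it with the same TGIRT protocol, giving each position an unfolded reference. I would express the unscaled seedling rates relative to that reference and compare A with A and U with U. If the gap vanishes, composition and processing probably made it. If it persists, I would report greater protection in living cells, from either structure or bound protein.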